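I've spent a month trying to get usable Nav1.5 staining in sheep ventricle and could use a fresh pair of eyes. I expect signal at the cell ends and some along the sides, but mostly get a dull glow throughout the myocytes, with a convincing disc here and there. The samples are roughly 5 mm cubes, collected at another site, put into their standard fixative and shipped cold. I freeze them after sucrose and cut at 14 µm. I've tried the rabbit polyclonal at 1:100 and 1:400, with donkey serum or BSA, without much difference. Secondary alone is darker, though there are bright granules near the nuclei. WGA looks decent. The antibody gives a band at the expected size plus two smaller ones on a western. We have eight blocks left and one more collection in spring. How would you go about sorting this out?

I suspect overfixation is masking Nav1.5. Ask the site which fixative they use and for how long, including shipping.

Using one block, compare no retrieval, citrate pH 6 and Tris-EDTA pH 9 (95 °C, 15 minutes), with secondary-only controls. Co-stain N-cadherin to locate discs, and put Nav1.5 in far-red to reduce autofluorescence. The granules are probably lipofuscin.

Include fresh-frozen ventricle, perhaps from an abattoir, fixed for 10 minutes in cold acetone. If only that works, blame fixation. If it also glows diffusely despite crisp N-cadherin, try a knockout-validated antibody against another epitope, since your extra bands could be degradation or cross-reactivity.

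Save the other blocks until something works. For spring, request thinner pieces, half snap-frozen unfixed and half given two hours in PFA, then shipped in PBS. If the site can only fix overnight, consider 3% glyoxal in PBS, without ethanol or acetic acid, which can dim disc staining. It suits mouse discs but may not help sheep Nav1.5, so try abattoir tissue first.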